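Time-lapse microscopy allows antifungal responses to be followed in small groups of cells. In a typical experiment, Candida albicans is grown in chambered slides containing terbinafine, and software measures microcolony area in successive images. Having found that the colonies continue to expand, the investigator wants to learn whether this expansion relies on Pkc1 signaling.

Each area trace arises from the drug activity that cells experience and their ability to withstand it. An added inhibitor may reduce both, leaving expansion unchanged even when its target matters. A camera cannot separate these effects.

For this reason, staurosporine is the appropriate partner for terbinafine. Cercosporamide, although more selective and effective with other ergosterol inhibitors, can mask sensitization and reportedly protects hypersensitive mutants. Its mechanism of interference is unknown and the evidence is restricted, so verify each pairing in the imaging medium.

Establish the highest staurosporine concentration permitting about 90% of normal expansion, using a twofold series spanning approximately 5–1,000 ng/mL. Image mild through strongly inhibitory terbinafine doses with and without it. Divide each area gain by that in the corresponding terbinafine-free chamber, and compare the concentrations needed for 80% suppression.

A downward shift suggests Pkc1 involvement, subject to genetic confirmation because staurosporine has many targets. An absent shift requires a micafungin activity control and a separate search for protection from terbinafine. If a hypersensitive strain is rescued, replace the inhibitor.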